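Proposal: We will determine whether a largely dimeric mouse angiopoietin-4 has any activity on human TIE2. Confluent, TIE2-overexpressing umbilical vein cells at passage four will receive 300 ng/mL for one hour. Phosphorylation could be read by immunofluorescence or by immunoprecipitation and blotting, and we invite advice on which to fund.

Review: One option reduces the whole cell to a single number, although the response may be local. Whatever stays constant then drags the apparent change toward zero. In inner-ear hair cells, a persistently bright zone, probably trapped dye, can similarly mask a fall in calcium signal.

Your dimeric ligand may activate only a little TIE2, which in confluent cells responds at junctions. The remaining receptor would probably swamp that signal in a lysate, suggesting a species barrier that isn't there.

Fund the imaging. Co-stain total TIE2 and phospho-Tyr992, outline several hundred junctions per condition without viewing the phospho channel, and divide background-subtracted phospho signal by total. Include vehicle and angiopoietin-1 in three independent experiments. Call the ligand inactive under these conditions only if the controls work and its junctional ratio stays at vehicle level.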